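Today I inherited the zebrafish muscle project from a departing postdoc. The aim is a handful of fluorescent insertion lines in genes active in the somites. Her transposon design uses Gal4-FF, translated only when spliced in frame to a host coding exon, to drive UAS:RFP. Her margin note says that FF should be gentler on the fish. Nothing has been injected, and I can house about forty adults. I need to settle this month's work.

I will switch to Gal4-VP16. Gentleness buys little, since VP16 fusion lines have shown no obvious ill effects, while FF could leave all forty founders without a line. Presumably a weak fusion at native abundance cannot light the reporter.

With evidence from just one backbone, her design deserves a check. Each vector gets injected at 25 pg, both alone and with 25 pg of transposase mRNA. At three days I will compare them under one exposure, expecting darkness from plasmid alone. Fainter FF means redesign, and only the successful vector's brightest 20–30% get tanks.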